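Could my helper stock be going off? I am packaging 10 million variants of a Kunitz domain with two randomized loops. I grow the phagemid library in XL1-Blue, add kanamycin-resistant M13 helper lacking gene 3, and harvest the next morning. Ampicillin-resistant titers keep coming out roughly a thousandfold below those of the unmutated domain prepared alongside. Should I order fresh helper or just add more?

Your control shows that the helper works, so neither is likely to help. Suspect the library culture. XL1-Blue has F pili, which may let phagemids encoding harmful variants spread among the cells making them. This mechanism has not been established, but you can test for suppression by superinfecting parent, library and a 1:1 mixture. A mixture yielding far less than half the parent titer means the library is holding back other cells.

The remedy is to package in cells without pili. Transform DH5alpha with helper DNA, select on kanamycin and make the cells electrocompetent. Purify your library plasmids from a culture grown without helper, then electroporate them into those cells. Aim for 30 million transformants, which retains about 95% of equally abundant clones.

After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Titer the supernatant on an F-positive strain such as TG1, expecting 10^10 to 10^11 cfu/mL. Recover selected phage in TG1 too, but move their plasmids back into helper-carrying DH5alpha for every amplification.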